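Extracting RNA from cultured mouse intestine is meant to reveal its response to a stimulus. Overnight, however, the tissue sheds its villi, tiny projections that can hold the whole detectable response. The remainder yields ample RNA and looks unresponsive. A plentiful sample can still lack the part that changed.

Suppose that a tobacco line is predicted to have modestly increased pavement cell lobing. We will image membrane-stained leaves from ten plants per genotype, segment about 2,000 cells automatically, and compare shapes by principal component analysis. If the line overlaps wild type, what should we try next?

The segmented cells correspond to the harvested tissue, and the undetected cells to the villi. Automated measurement can conceal extra lobing in Arabidopsis, probably because large, convoluted cells are detected less often. If tobacco behaves similarly, more images would only reinforce a false resemblance to wild type.

Resample the existing images without letting the software choose. Draw a diagonal across each and, blind to genotype, outline every complete, in-focus cell it touches, aiming for 60–100 per genotype per experiment. Within this sample, compare cells the software found with those it missed. If their shapes differ, base the genotype comparison on the semi-manual area, circularity and solidity, with plants as replicates.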